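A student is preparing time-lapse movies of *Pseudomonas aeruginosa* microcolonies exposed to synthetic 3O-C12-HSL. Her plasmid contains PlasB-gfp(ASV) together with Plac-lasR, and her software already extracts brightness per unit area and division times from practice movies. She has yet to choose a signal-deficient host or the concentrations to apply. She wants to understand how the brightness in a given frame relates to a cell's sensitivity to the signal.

Secure the receptor first by choosing ΔlasI with chromosomal lasR, unless complementation has been demonstrated. To see why, write induced GFP production as P·h(c), where P depends on available LasR and h rises from zero to one with concentration c. Plac-lasR alone can leave P undetectably small, whatever the dose.

Degradation at rate k and growth at rate µ reduce background-corrected brightness F:

dF/dt = P·h(c) − (k + µ)F.

For initially uninduced cells and constant rates,

F(t) = [P·h(c)/(k + µ)]·[1 − exp(−(k + µ)t)].

The half-time is therefore ln(2)/(k + µ). Since ln(2)/k can be about six hours, film for at least six, and measure µ at each dose. Resetting takes longer still if production lingers after washout.

Locating h = 1/2 requires knowing the maximum, which 1 µM may miss. Scan logarithmically from about 1 nM to at least 10 µM, confirm saturation, and resample finely near the midpoint.

These behaviours are not consistent across laboratories. Check receptor supply by giving lasR-intact and lasR-deleted hosts solvent or 1 µM signal for six hours, and fit k from fading in nutrient-free, signal-free buffer.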